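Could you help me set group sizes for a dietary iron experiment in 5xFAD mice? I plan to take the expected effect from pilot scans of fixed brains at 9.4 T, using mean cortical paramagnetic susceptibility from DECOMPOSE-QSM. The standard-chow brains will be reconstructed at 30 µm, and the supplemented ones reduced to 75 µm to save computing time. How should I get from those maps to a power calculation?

Bring both pilot groups to 75 µm before estimating the effect. In this tissue, downsampling and reprocessing raises the paramagnetic component while lowering diamagnetic magnitude. That could inflate your apparent diet effect and leave the experiment underpowered.

Crop the standard-chow k-space at a fixed field of view, then run identical unwrapping, background removal, inversion and decomposition on both groups. Averaging finished maps skips those stages. To size the shift, compare both components in identical regions of the standard-chow brains before and after cropping. Base your power calculation on the matched difference and variance.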